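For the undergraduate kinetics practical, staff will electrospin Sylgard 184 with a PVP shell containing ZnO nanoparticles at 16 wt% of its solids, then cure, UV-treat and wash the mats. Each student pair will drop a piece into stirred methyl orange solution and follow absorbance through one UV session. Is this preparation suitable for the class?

Absorbance falls as dye reaches illuminated ZnO at the mat's surface and breaks down. Shell loading leaves these mats nearly airtight, so breathable products need ZnO attached after washing. Stirred dye needs no passage through the mat.

1. Wash the mats fully, because much of the ZnO comes loose and could cloud the readings.
2. Equilibrate them with dye in darkness, to separate uptake from breakdown.
3. Irradiate a ZnO-free control, to account for background fading.
4. Keep the shell-loaded preparation, since this practical requires no airflow.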